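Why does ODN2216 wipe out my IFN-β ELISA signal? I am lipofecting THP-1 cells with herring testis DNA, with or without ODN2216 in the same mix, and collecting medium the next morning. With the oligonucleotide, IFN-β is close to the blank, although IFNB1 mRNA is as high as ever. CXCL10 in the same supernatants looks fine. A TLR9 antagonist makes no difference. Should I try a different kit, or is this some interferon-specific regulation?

Check whether the cells are still making protein. Lipofected ODN2216-like DNA can shut down most translation and reduce viability, independently of TLR9. CXCL10 can escape, so it is a poor health check.

1. Set up untreated cells, stimulus plus ODN2216, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability. Try several batches, since some also lower interferon mRNA and CXCL10.

2. Put your main effort into polysome profiling. Around eight hours after transfection, add 100 µg/ml cycloheximide, resolve cytosolic lysate on a 10–50% sucrose gradient, and read absorbance at 254 nm. Vanishing polysomes mean global shutdown.

3. Take about four fractions and add the same amount of foreign RNA to each before extraction and RT-qPCR. Compute 2^(Ct_spike − Ct_target), then divide by that transcript's sum over all fractions. Selective escape appears as IFNB1 getting lighter and CXCL10 heavier.

4. Without gradients, give 1 µg/ml puromycin for ten minutes at about six hours, and compare an anti-puromycin blot with total protein staining. This answers only the global question.

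5. Look for retained interferon in lysates, using brefeldin A as the positive control. Complex the two DNAs separately to check delivery. Add cycloheximide at several times during stimulation. If both cytokines fall similarly, a head start is unlikely to explain CXCL10.

Don't be reassured by unchanged eIF2α or S6 phosphorylation. Follow endogenous transcripts, because plasmid reporters with CXCL10 untranslated regions can miss the escape. Measure mRNA and puromycin incorporation in any rescue, since caspase inhibition can restore IFN-β by boosting its message while translation stays impaired.

The direct evidence is from THP-1 cells. The sensor, the escape mechanism, and whether shutdown causes or follows cell death are unknown. If your translation is normal, turn to secretion, protein stability and assay interference.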